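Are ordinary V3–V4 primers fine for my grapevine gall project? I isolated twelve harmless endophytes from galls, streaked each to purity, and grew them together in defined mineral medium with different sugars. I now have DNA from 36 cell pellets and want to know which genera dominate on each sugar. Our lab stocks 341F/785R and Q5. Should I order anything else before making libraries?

Best answer: Your DNA comes from purified cultures, so it contains no grapevine organelles. Go ahead with 341F/785R and Q5.

Extracts of gall tissue itself yield mostly chloroplast reads. Those call for a reverse primer with a 3′-terminal chloroplast mismatch, plus either Taq or a phosphorothioate bond between the last two bases, since proofreading can remove the mismatch. Results vary between labs, so that approach needs a pilot.

You have no chloroplast to suppress. Include your usual blank and mock community, and check that all twelve isolates amplify.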